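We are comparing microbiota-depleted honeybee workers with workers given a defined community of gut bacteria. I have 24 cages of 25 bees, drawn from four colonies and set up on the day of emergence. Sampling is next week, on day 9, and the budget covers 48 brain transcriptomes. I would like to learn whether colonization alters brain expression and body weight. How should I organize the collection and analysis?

Classify each bee as nurse-like or forager-like from her cuticular hydrocarbons before you decide which brains to sequence. Both states appear by day 8, even in darkness, and state can be associated with roughly ten times as many brain genes as microbiota. Whichever group happened to contain more forager-like bees would look lighter and transcriptionally different.

1. Take about eight bees per cage at random. From the four hives, add reference nurses with pollen-filled guts and returning pollen foragers.
2. Weigh bodies and guts. While removing brains, score hypopharyngeal glands blind, from 1 (degenerated) to 5 (fully developed). Freeze brains individually.
3. Keep each gutted thorax and abdomen at −80°C, neither washed nor homogenized.
4. Extract for ten minutes in hexane, concentrate to about 100 µL, and run gas chromatography–mass spectrometry with treatments balanced across runs.
5. Drop failed extractions, non-hydrocarbons, compounds always under 0.1%, and compounds present in fewer than half the samples of every treatment. Divide each peak area by total hydrocarbon area.
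6. Cluster with Euclidean distances and Ward's criterion, naming clusters by their reference bees. Verify separation in a Bray–Curtis ordination and check that forager-like bees average lower weights and gland scores. Keep an intermediate class if one appears.
7. Tabulate state by cage and treatment. Using all randomly collected bees, fit a binomial mixed model of state against treatment, with cage nested in colony as random effects.
8. Follow a selection rule written beforehand. Balance states across treatments, or use only the commoner state if the other is scarce. If colonization changes state, however, choose randomly and report adjusted and unadjusted results, since matching would remove part of its effect.
9. Fit expression ~ treatment + state + batch with the same random effects, omitting state if you kept only one. Analyze weight likewise. Use a hypergeometric test to check whether treatment genes overlap state genes beyond chance.

The benefit of matching or adjusting is inferred rather than demonstrated, so see how your results move when state is left out.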